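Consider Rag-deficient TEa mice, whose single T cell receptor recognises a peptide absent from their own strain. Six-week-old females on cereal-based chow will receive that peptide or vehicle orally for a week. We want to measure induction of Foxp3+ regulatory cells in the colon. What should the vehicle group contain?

The control omits a specific ligand but remains exposed to a complex mixture. Any mimic in that mixture treats it in advance. Human UDP-glucose dehydrogenase made in bacteria, for example, comes already restrained by a metabolite resembling its natural inhibitor. Here, dietary or microbial mimics could inflate vehicle values and obscure induction.

For TEa this is unproven. However, Rag-deficient DO11.10 mice without ovalbumin can have higher Foxp3+ percentages among intestinal CD4+ cells than wild type, despite essentially no thymic and few splenic regulatory cells. Since laboratories report mixed results, measure the baseline yourself. Count cells in untreated colon, spleen and thymus on chow and on purified diet, which reduces the DO11.10 background. Judge origin from the thymus itself, because Helios, Neuropilin-1 and demethylation can all falsely suggest it.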